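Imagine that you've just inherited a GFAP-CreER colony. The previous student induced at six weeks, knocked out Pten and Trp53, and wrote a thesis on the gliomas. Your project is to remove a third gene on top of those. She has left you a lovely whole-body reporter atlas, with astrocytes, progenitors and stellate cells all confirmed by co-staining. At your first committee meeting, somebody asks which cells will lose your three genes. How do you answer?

You say that you still have to look at the vessels. She chose her antibodies from what GFAP is supposed to do, so her atlas cannot identify endothelium. And this kind of driver can hit a few endothelial cells in skin.

Wouldn't she have seen tumors there? No, because losing those two genes doesn't produce vascular skin lesions. Make Ptpn12 your third, though, and those few cells can give practically the whole cohort angiosarcoma. We know that for just one line, which is why you measure yours.

So induce reporters on your schedule, with uninduced controls. Put CD31 on every tissue, above all skin from the head, feet and perianal area. Now, here's the habit I want you to keep: find the vessel first, then ask whether it glows. Use confocal stacks so a neighboring Schwann cell can't fool you. Count labeled cells out of about three thousand endothelial cells per site, across mice. None? You're below roughly one in a thousand. Some? Start checking your animals for dark skin lesions.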